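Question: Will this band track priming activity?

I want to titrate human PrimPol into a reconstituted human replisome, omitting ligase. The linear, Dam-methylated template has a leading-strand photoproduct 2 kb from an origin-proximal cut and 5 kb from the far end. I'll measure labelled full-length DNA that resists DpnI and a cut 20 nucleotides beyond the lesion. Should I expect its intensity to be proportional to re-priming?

Best answer: Scattered start sites might seem likely to smear the products, but your origin-proximal cut removes that variation.

The weak point is converting a single intensity into the amount of a single species. If something else answers to the same measurement, you get their sum. Spectroscopists meet this in mouse lumbar spinal cord, where the peak customarily assigned to myo-inositol probably comes mainly from overlapping glycine.

Your hidden contributor could be lagging-strand daughters. In yeast reactions some remain uncut at 20 nucleotides, for no established reason. If human ones do too, expect a background that overstates re-priming, especially at low PrimPol, and spoils proportionality.

Check the nascent strands by adding a denaturing dimension after the native gel. Authentic products should contain a 2 kb stalled strand and a restart strand just under 5 kb, while Okazaki fragments mark contamination. Showing that the DNA is duplex downstream cannot tell these daughters apart.

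Build in three different sites staggered from about 20 to 85 nucleotides, and compare digests using the first, the first two and all three. Yeast gaps can outrun that range, but PrimPol may restart closer, and gaps ending before your farthest cut will be lost. Quantify the restart strand using the narrowest window that eliminates Okazaki signal and retains both leading-strand products.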